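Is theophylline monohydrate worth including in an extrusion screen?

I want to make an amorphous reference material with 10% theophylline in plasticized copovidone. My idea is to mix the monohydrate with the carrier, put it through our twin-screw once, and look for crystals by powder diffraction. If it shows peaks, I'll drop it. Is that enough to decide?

No, try adding it to molten polymer before you drop it. The precedent is slurry-made carbamazepine dihydrate at 10% in Soluplus and vitamin E succinate on an 18 mm extruder. Kneaded into the melt, it ends up amorphous at 60 °C, where the anhydrous drug stays partly crystalline. People's practical experience is that feeding everything together throws that gain away. Whether theophylline in copovidone behaves likewise is an open question, so make three runs:

1. Melt the carrier upstream, cool it as far as torque allows, and feed the monohydrate separately just before an intensive kneading block.
2. Feed anhydrous theophylline in the same way.
3. Feed your monohydrate preblend at the main throat.

Match the dry drug loading and machine settings. Look through crossed polarizers, because a flat diffractogram can hide a few crystals. Measure degradants too, as the preblended drug travels through the hot section.

If run 2 or 3 is free of crystals and degradation, use it for simplicity. If only run 1 is, adopt it. If crystals persist in all three, cut the loading or intensify the mixing and compare again.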